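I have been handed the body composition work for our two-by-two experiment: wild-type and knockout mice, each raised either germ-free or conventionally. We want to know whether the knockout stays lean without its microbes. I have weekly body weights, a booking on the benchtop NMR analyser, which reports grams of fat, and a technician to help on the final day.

Normally I would compare the fat readouts, but magnetic resonance can mistake a swollen germ-free caecum for fat, unpredictably enough to fake a genotype-by-microbiota interaction. The evidence is limited to EchoMRI, so I will check our analyser against dissection. Correcting body weight cannot repair the readout, and rescanning without the caecum can inflate conventional values. My main outcome will therefore be depot weights. I will remove every caecum first, and the technician, blinded, will weigh interscapular, inguinal and visceral fat cut to fixed landmarks.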